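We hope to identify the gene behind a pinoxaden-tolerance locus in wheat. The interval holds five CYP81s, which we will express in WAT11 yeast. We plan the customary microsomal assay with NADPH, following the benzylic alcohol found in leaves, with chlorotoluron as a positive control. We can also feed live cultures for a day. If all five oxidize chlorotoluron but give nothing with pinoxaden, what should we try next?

That negative would depend on one preparation and one expected product. An enzyme can be silent in one setting and active in another. Changing the setting can also change what accumulates, since more time and more catalysts let an early product run on to an irreversible end.

Live cultures are your second setting, and they can reveal pinoxaden metabolism that microsomes miss. But your leaf metabolite is a primary alcohol, which can go on to an aldehyde and then an acid, in spite of yeast's reductases. Which enzymes do this is unsettled. If you transferred the detection method unchanged, you could get a second blank and abandon the right gene.

So feed all five strains for 24 hours, and look chiefly for the carboxylic acid, which is what CYP81s should be expected to give under those conditions. Allowing for ester hydrolysis, its [M+H]+ is 347.160. Include 331.165 and 333.181 for the aldehyde and alcohol. Use the medium, be prepared for weak signals, and require an excess over empty vector along with matching fragments or a standard. Samples at 1, 3 and 6 hours may catch the alcohol in passing.

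Keep any gene that gives P450-dependent acid as a candidate for the hydroxylation, whatever its microsomes do. Reserve the word inactive for those that give none of these products in either assay.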